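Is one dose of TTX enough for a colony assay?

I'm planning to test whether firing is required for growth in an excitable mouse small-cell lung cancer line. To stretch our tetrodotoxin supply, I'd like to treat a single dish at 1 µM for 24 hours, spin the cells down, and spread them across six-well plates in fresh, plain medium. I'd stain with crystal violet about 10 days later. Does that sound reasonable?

No, because TTX washes off and your colonies would grow unblocked. In cells like yours, a day's exposure followed by removal can actually produce more colonies, while continuous exposure produces fewer. You could reach the opposite of the right conclusion.

Plate untreated cells, add 1 µM TTX or vehicle the next day, and maintain it for 10 days, including at medium changes. Run a non-excitable line too, which should be unaffected. If supplies are tight, use smaller wells, but leave the drug in until you stain.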